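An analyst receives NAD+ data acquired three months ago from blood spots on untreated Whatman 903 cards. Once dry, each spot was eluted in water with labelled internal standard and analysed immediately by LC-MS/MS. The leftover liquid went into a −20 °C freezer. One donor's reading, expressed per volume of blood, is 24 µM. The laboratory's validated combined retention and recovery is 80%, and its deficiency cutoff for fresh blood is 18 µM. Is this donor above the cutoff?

The answer follows from tracing NAD+ from the finger to the detector.

1. Let C be the concentration in the donor's blood at collection.

2. Some NAD+ disappears while the blood dries and sits on the card. If the fraction retained is r, the spot holds the equivalent of C × r.

3. Elution recovers only part of that. Let e be the recovery left uncorrected by the internal standard. The new eluate represents C × r × e.

4. Let f be the fold change between elution and injection. The measured value is then approximately M = C × r × e × f.

5. Decide whether f can differ from 1. When water eluates from untreated cards wait for weeks, even at −20 °C, f can be around 2 and may approach 3, probably because enzymes form NAD+ from related metabolites. This can outweigh the earlier losses, so a high M no longer excludes deficiency. Guanidinium-coated cards, or acetonitrile added to 67% before storage, keep f near 1.

6. Apply that condition to this sample. It was analysed immediately after elution. Only the leftovers were frozen, and they contributed nothing to the reading. The eluate had no storage period before measurement, so f is 1 and the ordinary recovery calculation holds.

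7. Rearrange to obtain C = M / (r × e). The validated product r × e is 0.80, so C is approximately 24 / 0.80, or 30 µM.

8. Compare this with the cutoff. The estimate is well above 18 µM, and even the uncorrected reading of 24 µM clears it.

The analyst should report the donor as above the cutoff, with the laboratory's usual measurement uncertainty. No further adjustment or new collection is needed.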